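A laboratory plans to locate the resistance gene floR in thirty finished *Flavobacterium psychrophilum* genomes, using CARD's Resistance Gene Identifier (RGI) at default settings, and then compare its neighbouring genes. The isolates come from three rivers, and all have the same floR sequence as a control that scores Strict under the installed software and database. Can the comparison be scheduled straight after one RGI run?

A preset criterion stands between the data and the analyst, and such criteria lose atypical positives. Counting transferred T cells by their CD4 marker, for instance, misses those that lack it. Similarly, RGI can relegate a full-length, 99%-identical floR to its unreported Loose category.

That loss requires a variant scoring below the cutoff. Here the only variant is already known to reach Strict, a category reported by default, and identical sequences score alike under the same versions.

One run is therefore enough. Use the defaults, take each gene's coordinates from the output, and proceed directly to comparing the flanking regions.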